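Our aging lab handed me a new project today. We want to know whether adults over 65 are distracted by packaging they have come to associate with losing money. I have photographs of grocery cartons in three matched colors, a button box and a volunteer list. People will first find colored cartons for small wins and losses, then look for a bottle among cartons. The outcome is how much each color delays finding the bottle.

The payoffs matter most. My instinct is to charge a little for finding the losing carton and more for missing it, so nobody gives up. But expected payoff when correct minus expected payoff when missed would then be positive. I would be rewarding attention to that carton.

1. I'll make errors and timeouts worth zero for every color. Correctly reporting the losing carton will subtract 10 cents on 80% of occasions and add 10 on the rest, an incentive of −6 cents. The winning carton gets the opposite odds, and the neutral one never pays.

2. I'll counterbalance colors, provide $10 up front and run 600 trials, saying only that the balance can rise or fall. People should mostly go on responding even where it costs them. I can't assume that for older adults, and 800 ms may be too short a deadline, so I'll pilot it and examine accuracy and timeouts for each color and block.

3. Extra misses would leave the losing color less practiced, which could itself reduce capture. My script will track correct reports and always pick the color furthest behind, settling ties at random. I expect somewhat more losing trials and net earnings near zero.

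4. The unpaid bottle search will include winning, losing, neutral and no trained color conditions. Neutral is my baseline, because any former target can distract. I'll verify capture by the winning color, contrast winning with losing, and compute a Bayes factor for losing versus neutral. Effects may be only 10 to 20 ms, so I'll recruit generously.

5. I'll ask why money came and went, code any reference to color as awareness, and test its interaction with distractor condition. Watching for a carton so as to sit it out should produce capture, especially in aware volunteers. Seeing neither capture nor an interaction would count against that strategy without disproving it.

The reinforcement account is still an inference, and checking it would mean randomizing people to both schedules. My conclusions will cover only small monetary losses, and a null result won't tell me whether the color is suppressed.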